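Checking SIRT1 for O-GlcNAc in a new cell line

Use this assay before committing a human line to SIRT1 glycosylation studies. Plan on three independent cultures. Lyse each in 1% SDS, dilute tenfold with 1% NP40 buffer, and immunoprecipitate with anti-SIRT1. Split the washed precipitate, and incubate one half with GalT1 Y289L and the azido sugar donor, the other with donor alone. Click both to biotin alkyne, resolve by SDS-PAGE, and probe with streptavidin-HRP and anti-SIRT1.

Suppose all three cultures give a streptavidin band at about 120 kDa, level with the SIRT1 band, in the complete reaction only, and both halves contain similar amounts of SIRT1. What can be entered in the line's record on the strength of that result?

Consider what SIRT1 goes through. On meeting 1% SDS it unfolds and loses its partners, while OGT and O-GlcNAcase are inactivated, so its sugar is essentially fixed at the moment of lysis. Dilution into NP40 lets the antibody bind, and the covalent sugar survives the incubations and washes.

Could a partner supply your band? OGT and DBC1 migrate near enough to matter after a native lysis. Here, though, one would have to survive SDS or refold and rebind in dilute lysate, stay through washing, and carry enough sugar to give a band level with SIRT1 in all three cultures. That is unlikely.

GalT1 can also label terminal GlcNAc on antibody glycans, but reduced heavy chain runs near 50 kDa. Your blank donor-only half, with similar SIRT1 loading, excludes endogenous biotin and nonspecific click labelling.

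You can record that SIRT1 is O-GlcNAcylated in this line under the culture conditions tested, as detected by chemoenzymatic labelling after denaturing immunoprecipitation in three independent cultures. The line is suitable for the planned studies, with the sites and fraction modified still to be determined.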